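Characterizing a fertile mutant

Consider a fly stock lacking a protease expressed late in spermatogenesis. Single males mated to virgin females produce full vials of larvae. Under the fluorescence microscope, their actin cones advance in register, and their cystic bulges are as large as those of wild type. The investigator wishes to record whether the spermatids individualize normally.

These signs can persist when roughly half the cysts fail, although how often is unknown. Moving cones need not enclose anything, and the remaining cysts provide sperm. Therefore, examine testis cross-sections from several males aged two to four days by transmission electron microscopy. Choose mature cysts, which lie centrally and have dark major mitochondrial derivatives. Ask first whether all 64 spermatids have their own membranes, and then, separately, whether their cytoplasm was removed. Record the stock as normal only when both failure fractions, calculated per male, match controls within a preset margin.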